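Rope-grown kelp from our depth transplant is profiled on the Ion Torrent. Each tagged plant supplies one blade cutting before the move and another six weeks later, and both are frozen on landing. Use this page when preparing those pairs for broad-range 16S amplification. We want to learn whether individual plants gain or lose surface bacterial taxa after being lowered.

A quick swab can make taxa seem lost, because damaged kelp cells release chloroplast DNA that crowds them out.

1. Loosen bacteria chemically, shaking thawed cuttings for two hours (180 rpm, 25 °C) in sterile phosphate-buffered saline plus 1% detergent–enzyme remover, BFR Peroxyvir.
2. Sediment host debris for 15 minutes at 300 × g.
3. Recover cells from the supernatant for 10 minutes at 10,000 × g.
4. Prefer QIAamp Fast DNA Stool, because purity beats yield in kelp and bead-beating kits can add chloroplast reads.
5. Confirm the benefit on spare triplicates, as evidence is narrow.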